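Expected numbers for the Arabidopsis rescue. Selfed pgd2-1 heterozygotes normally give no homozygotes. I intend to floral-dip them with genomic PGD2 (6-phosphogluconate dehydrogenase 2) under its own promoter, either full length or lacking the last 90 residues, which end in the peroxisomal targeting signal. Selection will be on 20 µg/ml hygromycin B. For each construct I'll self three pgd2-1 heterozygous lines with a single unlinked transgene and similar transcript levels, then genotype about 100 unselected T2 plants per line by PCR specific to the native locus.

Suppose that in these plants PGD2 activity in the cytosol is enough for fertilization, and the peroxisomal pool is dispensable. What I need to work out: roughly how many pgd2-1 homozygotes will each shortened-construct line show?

The deletion is 90 residues long, whereas the peroxisomal targeting signal is only the last three. Would the shortened protein still be an enzyme? Removing just the tripeptide would probably be harmless, but 90 residues is nearly a fifth of the chain. 6-Phosphogluconate dehydrogenase works as a dimer in which each subunit's C-terminal tail threads through its partner and helps form the substrate-binding site. This cut removes that tail and part of the preceding helical domain, so the product will almost certainly be inactive and may also be unstable. Similar transcript levels offer no protection against either problem.

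I therefore expect about zero homozygotes per 100 T2 plants in each of the three shortened-construct lines, even though cytosolic activity is assumed to be sufficient. The construct supplies no working PGD2 to any compartment, and the native locus should segregate as it does in untransformed heterozygotes.

The full-length lines should give homozygotes. A rough estimate is 20 per 100 if a transgene in either gamete restores fertilization, since three quarters of the mutant-by-mutant combinations would then succeed. There would be fewer if a particular gamete, or both, must carry it. That contrast would look like evidence that PGD2 is required in peroxisomes, when it would actually reflect lost catalysis.

Before dipping, I should replace the truncation with a version lacking only the terminal tripeptide, or carrying a substitution that disables it. I will check that the recombinant protein reduces NADP+ with 6-phosphogluconate at close to the wild-type rate, and that an N-terminal fluorescent fusion stays out of peroxisomes. If cytosolic activity is enough, that construct should yield homozygotes at about the full-length frequency.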